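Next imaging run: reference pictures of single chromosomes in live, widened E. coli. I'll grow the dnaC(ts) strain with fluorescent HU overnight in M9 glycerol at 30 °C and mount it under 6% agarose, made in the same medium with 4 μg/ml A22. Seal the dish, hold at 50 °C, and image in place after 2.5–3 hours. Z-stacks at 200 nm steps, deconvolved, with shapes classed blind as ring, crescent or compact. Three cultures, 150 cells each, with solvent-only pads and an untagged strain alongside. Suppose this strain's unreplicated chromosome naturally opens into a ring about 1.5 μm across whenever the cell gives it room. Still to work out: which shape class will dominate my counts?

Let's ask what gives the chromosome room. A22 disrupts MreB, but cells widen only as they build new wall, so we need growth throughout the incubation. A dnaC(ts) arrest normally uses about 40–42 °C. At 50 °C, E. coli stops growing, its proteins aggregate, and viability falls over hours. Our cells would stay narrow, with confined, heat-damaged nucleoids.

Would our comparisons cancel that? The solvent-only pads get the same heat, but heat removes the growth through which A22 acts. Both sets would look alike, and we could wrongly conclude that A22 failed or that rings don't form. The untagged strain only tells us about background fluorescence.

Could the pad run cooler than the setting? It would need to be roughly 8–10 degrees cooler, which we can't assume for a sealed dish held for hours.

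So we should expect compact to dominate among scorable nucleoids, in unwidened, dead or dying cells, with few rings and possibly some diffuse HU signal. These would not be valid live-cell references. We should hold the sample at about 40 °C, measured at the pad, and confirm growth and widening before scoring. Under those conditions, rings should dominate.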